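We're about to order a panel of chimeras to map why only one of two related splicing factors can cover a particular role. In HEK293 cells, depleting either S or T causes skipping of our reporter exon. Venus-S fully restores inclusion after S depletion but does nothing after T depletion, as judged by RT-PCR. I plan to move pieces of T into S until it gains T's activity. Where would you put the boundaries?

Hold the order until you have tried untagged S, because there may be no difference to map. Venus could block substitution for T while leaving self-rescue intact, even on the same exon. Transfect each knockdown with resistant, untagged S or T, Venus-S or empty vector. Check protein levels by immunoblot and compare inclusion with undepleted cells. If native S replaces T, your chimeras could end up mapping a construct defect. Choose boundaries once native S, adequately expressed and able to rescue itself, fails where T succeeds.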